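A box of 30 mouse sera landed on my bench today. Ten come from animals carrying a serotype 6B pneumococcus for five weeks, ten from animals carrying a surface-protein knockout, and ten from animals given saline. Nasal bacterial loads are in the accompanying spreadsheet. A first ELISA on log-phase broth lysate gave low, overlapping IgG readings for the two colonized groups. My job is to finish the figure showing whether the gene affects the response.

The essential step is to rerun all 30 sera on lysate from a good biofilm, side by side with broth lysate. These mice responded to bacteria growing in aggregates and biofilms. Log-phase cells may carry too little of the relevant antigens, which could explain both the low readings and the overlap.

First I must establish that our 6B parent is a good former. I'll wash and dry 24-hour cultures, apply 0.1% crystal violet, rinse, release the dye with acidified ethanol, and measure at 595 nm. A poor result means adding a stronger strain. Both groups get wild-type antigen.

For the biofilm, I'll seed a 100 mm polystyrene dish at 1:100 in Todd-Hewitt broth containing 0.5% yeast extract. After 24 undisturbed hours at 37°C in 5% CO₂, I'll remove the medium, give two gentle PBS washes, scrape into 1 mL PBS, and spin down. The companion broth culture comes off at an optical density of 0.3–0.5.

Each pellet then sits at 37°C in the same Tris-buffered saline with 1% Triton X-100, deoxycholate, and SDS until it clears. BCA and a stained gel will verify equal loading. Wells receive 2 µg/mL in PBS overnight at 4°C, with minimal, matched detergent. I'll try dilutions around 1:1,000 to find an unsaturated one and check that the saline group stays low on both coatings.

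The figure will show both readouts and, per animal, (biofilm signal − background) / (broth signal − background). That ratio becomes unreliable as its denominator nears zero. I'll compare nasal loads for unequal exposure and assess capsule binding with an unencapsulated derivative.

I shouldn't promise a difference. The supporting evidence is narrow, and biofilm ability doesn't fully predict antibody responses. My legend should also acknowledge that dish growth only approximates carriage and that the two cultures differ in age.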